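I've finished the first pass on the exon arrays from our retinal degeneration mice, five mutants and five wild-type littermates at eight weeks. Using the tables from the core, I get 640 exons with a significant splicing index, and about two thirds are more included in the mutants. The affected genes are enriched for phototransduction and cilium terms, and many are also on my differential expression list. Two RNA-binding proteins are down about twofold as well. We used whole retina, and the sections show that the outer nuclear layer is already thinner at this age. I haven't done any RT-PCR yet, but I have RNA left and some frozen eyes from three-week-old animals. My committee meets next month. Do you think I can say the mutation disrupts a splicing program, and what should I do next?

Not yet. The likeliest explanation is photoreceptor loss. Photoreceptors use many distinctive exons, so losing them shifts whole-retina isoform ratios, and could also explain your enriched terms and both RNA-binding proteins. Large expression changes add false splicing calls too.

Before the meeting, I would do the following:

1. Plot splicing index against gene fold change. More inclusion in downregulated genes suggests probes bottoming out at background. It can also arise if the core used PLIER for exons and IterPLIER for genes, which tends to make gene changes larger than exon changes. In that case, ask for RMA at both levels. Require genes to be detected in both groups, and set aside those changing more than twofold.
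2. Check your exons and both proteins against published retinal cell-type data. If the proteins are photoreceptor-enriched and fall in step with rod markers such as Rho and Gnat1, cell loss could explain them.
3. Section some three-week eyes to see whether the outer nuclear layer is intact, and save the rest for RNA.
4. Run RT-PCR with flanking primers on about ten surviving events at both ages, with at least three animals per genotype. Include a photoreceptor-specific exon that wasn't a hit, and measure both RNA-binding protein transcripts and Gfap by qPCR.

Changes that precede thinning and gliosis would support a splicing defect. If three weeks is already too late, use younger animals or sorted rods.

For now, tell the committee that you have candidate exon usage differences in degenerating retina and are testing whether they precede cell loss.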